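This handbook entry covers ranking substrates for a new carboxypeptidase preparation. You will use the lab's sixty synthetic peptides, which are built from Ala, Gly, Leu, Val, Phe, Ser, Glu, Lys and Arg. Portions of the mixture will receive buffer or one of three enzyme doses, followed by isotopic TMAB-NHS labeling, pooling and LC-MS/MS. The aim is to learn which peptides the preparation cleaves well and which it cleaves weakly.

Each reaction receives a tag of a different mass, so a peptide in the pool appears as a set of peaks, one per reaction. Cleavage consumes the intact peptide and lowers its peak relative to the buffer control.

That reading can mislead for peptides containing Cys, Tyr or His, whose TMAB channels vary without tracking enzyme dose. Our mixture contains none of those residues, so the ordinary intensity comparison applies to every member.

1. Incubate equal portions of the mixture, stop the reactions, label them, and quench the reagent before pooling. Equal input makes the peaks comparable, and quenching keeps one reaction's tag off another's peptides.

2. Change the tag order between replicates. A real loss will stay with the enzyme dose whichever tag carries it.

3. Search against the synthetic sequences with TMAB on N-termini and Lys. Allow shortened C-termini so that products are identified along with their parents.

4. Calculate cleavage as 1 − (enzyme intensity / control intensity) for each intact peptide. This gives the fraction consumed, so a peak at one quarter of its control means 75% cleavage.

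5. Apply the working cutoffs at the highest dose, where substrates fall furthest. Good substrates lose at least 60%, and weak ones lose at least 20% but less than 60%.

6. Look across the lower doses and the replicates, because some scatter is normal. Many substrates decline only with the most enzyme, so flat lower doses are no reason to reject one.

7. List rising peptides separately, because they are products and a formula for loss does not describe them.

Keep all sixty peptides in the analysis, and rank them by cleavage at the highest dose.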